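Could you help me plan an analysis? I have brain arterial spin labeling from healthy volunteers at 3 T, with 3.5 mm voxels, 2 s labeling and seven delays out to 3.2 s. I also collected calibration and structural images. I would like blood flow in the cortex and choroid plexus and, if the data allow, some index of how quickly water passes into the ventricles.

The most important choice is to model cerebrospinal fluid (CSF) when correcting for partial volume. Standard regression includes only gray matter (GM) and white matter (WM). Yet label reaches CSF and survives there, because its T1 is about 4.3 s. Leave it out and you can expect cortical values about 10% higher and plexus values about 30% higher, approaching 40% with long labeling and delays.

1. Segment the structural scan and transform all three fractions to your perfusion grid. Make sure the plexus is labeled GM.

2. Fit every voxel with the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b), applied from arrival time ATT until ATT plus your 2 s label. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1. Subtract this arterial term.

3. Delay by delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over 5×5 in-plane voxels. Each row contains one voxel's fractions p, and the unknowns m are pure signals. Disregard mCSF in kernels with little fluid, where it is unstable.

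4. Fit the kinetic model to the mGM series. Your plexus region should cover neighboring CSF too. If you give the plexus a separate column, retain the CSF column.

5. Repeat without CSF. Plot relative differences against delay and GM fraction in 10% bins, excluding voxels over 30% WM. Adding CSF should lower values chiefly around ventricles and sulci, and barely affect voxels above 90% GM.

These data will not give you a water transfer index. Arteries within CSF spaces contaminate mCSF despite subtraction or masking. An early peak that fades quickly betrays them, since real CSF signal builds slowly. Exchange requires another acquisition with echo times around 1.3–1.8 s.

Treat the percentages as guides. They are differences between methods, partly arterial in origin, and greater accuracy has been demonstrated only in simplified simulations.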